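Deleting part of an enzyme complex does not necessarily give a clean blank for a whole-cell assay. The FOF1 ATP synthase of the bacterium *Zymomonas mobilis* is a case in point. FO conducts protons, F1 carries the catalytic sites, and starved wild-type cells raise their ATP after an acid pulse. An F1 deletion shows no rise, which looks like an ideal negative control. However, it also shows only a weak fold rise after glucose, which yields ATP through glycolysis without the synthase. An FO deletion has a fold rise after glucose comparable to wild type, and still clearly raises its ATP after acid, though less than wild type does.

The usual approach treats the flat F1-deletion trace as background and credits the whole wild-type rise to the synthase. That assumes the mutant could still make ATP normally by other routes, which its weak glucose response calls into question. One possible reason is that protons leak through unpartnered FO, acidifying the cytoplasm and disabling metabolic enzymes. Alternatively, the mutant may retain more ATP through starvation, so that a higher baseline shrinks its fold response to glucose while its flat acid trace simply reflects the missing synthase.

Subtracting the FO deletion instead could also misstate the synthase's share, because a normal glucose response does not validate a blank. Its membranes retain about half the wild-type ATP hydrolysis activity, but hydrolysis does not demonstrate synthesis, and the cause of its acid response is unknown. Both deletions also consume glucose more slowly and are acid-sensitive during growth.

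To check an intended blank, pulse identically starved mutant and wild-type cells with glucose side by side, comparing absolute ATP per biomass before and after. A smaller rise to a lower level flags an impaired blank. Workable conditions are three hours of starvation at 30 °C in 100 mM potassium phosphate, pH 6.9, with 2 mM magnesium sulfate, followed by 5 mM glucose.

This pattern holds for strain ZM4 under that starvation protocol, and whether it extends to other bacteria or conditions isn't established. The glucose control is unnecessary for purified enzyme or washed membranes, which lack glycolysis. In washed membranes, deleting F1 nearly abolishes ATP hydrolysis and gives a suitable negative control for that activity.

In whole cells, run both deletions where available, give every starved strain a parallel glucose pulse, and by default subtract neither deletion as background. Describe an acid-induced rise that disappears without F1 as consistent with synthase activity, without assigning the synthase a numerical share.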